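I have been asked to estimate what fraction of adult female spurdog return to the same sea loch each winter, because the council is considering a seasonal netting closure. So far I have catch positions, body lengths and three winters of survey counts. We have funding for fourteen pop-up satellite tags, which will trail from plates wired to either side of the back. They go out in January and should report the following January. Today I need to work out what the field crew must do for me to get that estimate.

I can only see a return if the tag lasts until winter. Wires set in the thin muscle near the rear of the first dorsal fin can migrate out after six or seven months, leaving me with tracks that end in summer. I will have the crew move the plates forward so that the front wire crosses the cartilage at the first dorsal spine's base, missing the hard spine and vertebral column. We will establish the depth on a similarly sized carcass. Evidence for this placement is limited, so I will inspect any recaptures for wire movement.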